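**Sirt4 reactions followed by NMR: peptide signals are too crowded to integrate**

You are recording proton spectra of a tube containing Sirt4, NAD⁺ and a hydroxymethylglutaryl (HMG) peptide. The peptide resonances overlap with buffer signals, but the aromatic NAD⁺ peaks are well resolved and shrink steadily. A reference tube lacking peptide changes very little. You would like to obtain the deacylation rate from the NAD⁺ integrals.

**Remedy:** Calibrate those integrals against peptide conversion. HMG peptide makes Sirt4 hydrolyze extra NAD⁺ without deacylation, so the raw slope can be roughly 2.5 times the rate you want. Your reference tube lacks the trigger for this hydrolysis.

Quench initial and final aliquots with equal volumes of 0.5% trifluoroacetic acid, then quantify both peptide forms by LC-MS against standards. Divide product formed by reference-corrected NAD⁺ loss over that interval, and multiply your reference-corrected slope by this fraction. Until then, use 0.4 as a placeholder, bearing in mind that little evidence supports its exact value.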